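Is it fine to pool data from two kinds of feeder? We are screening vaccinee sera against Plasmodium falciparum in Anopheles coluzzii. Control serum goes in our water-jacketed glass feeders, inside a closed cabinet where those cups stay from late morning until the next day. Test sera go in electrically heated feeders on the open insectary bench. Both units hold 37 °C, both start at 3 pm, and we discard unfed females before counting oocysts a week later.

Not with that layout, because the cabinet keeps only your controls dark. Darkness around the meal can raise oocyst prevalence and intensity even when feeding time and meal size match, so an inactive serum could appear to block. Selecting engorged females will not fix this.

Put control and test sera on both feeders. Keep every cup dark for three hours beforehand, under foil during feeding, and in an opaque container for about 18 hours afterwards. Then resume the 12:12 cycle. Repeat any earlier comparisons, since their serum and lighting effects are inseparable.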